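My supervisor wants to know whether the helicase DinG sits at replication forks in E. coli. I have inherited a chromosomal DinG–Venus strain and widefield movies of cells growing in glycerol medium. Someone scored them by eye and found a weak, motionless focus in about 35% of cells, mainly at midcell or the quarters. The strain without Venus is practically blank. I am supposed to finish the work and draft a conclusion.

The first job is to delete the dinG coding sequence from the fusion, leaving Venus under identical transcription and translation signals. I will compare its brightness and growth with the fusion's. The blank strain only tells me about noise and autofluorescence. Free Venus need not blur away, and it can look immobile in something like three cells in ten, enough to explain nearly everything here. The cause is unclear and other groups' findings are mixed, so I need our own value.

Next I will fix one scoring rule for all strains, such as staying within one pixel in three of four frames over 800 ms, with 40 ms exposures. Transient spots get a separate column.

The positions should not reassure me. I will divide the combined length of the midcell and quarter windows by nucleoid length. If they cover most of it, most background spots will land there too.

Then I need to know what we can see. I will image tagged DnaX and HolD, present at three or four copies, and single-copy HolA. The lowest copy number clearly above background sets our limit.

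To remove replication, I will wash stationary-phase cells, keep them in salts and verify that they are not growing. DnaX and HolD should drop toward background. I will avoid a temperature-sensitive mutant, since 42°C can reduce foci even with normal replication.

Over independent experiments, I will compare the fusion's stable fraction f with the Venus fraction b. A gap of a few points is ordinary scatter. For a convincing gap, (f − b)/(1 − b) estimates the specific fraction, provided real and background foci arise independently.

I will claim replication-associated binding only if DinG beats both Venus alone and the non-replicating cells. An excess that survives without replication might be nonspecific DNA binding or slow diffusion. With no excess, I will write that binding was not detected at our limit. Fewer copies, short visits or binding at a minority of forks would remain possible, and 35% would not be a lower bound.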